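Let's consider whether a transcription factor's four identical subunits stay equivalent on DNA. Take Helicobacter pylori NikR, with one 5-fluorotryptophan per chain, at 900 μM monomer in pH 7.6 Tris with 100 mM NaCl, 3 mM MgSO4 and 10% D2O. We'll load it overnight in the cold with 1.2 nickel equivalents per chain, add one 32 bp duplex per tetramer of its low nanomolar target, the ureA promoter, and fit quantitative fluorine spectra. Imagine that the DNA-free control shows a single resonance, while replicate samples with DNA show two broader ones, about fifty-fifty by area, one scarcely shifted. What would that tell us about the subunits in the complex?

I have one fluorine per chain, so quantitative peak areas count subunits. After nickel loading, the control puts them all in one average environment, which argues against the label or metal creating two populations beforehand.

When I add DNA, where could those chains go? The scarcely shifted peak makes me wonder whether half remain unbound. I have 225 μM tetramer and the same concentration of duplex. Taking a dissociation constant of roughly 10 nM, free tetramer is about the square root of 225 × 0.01, or 1.5 μM, which is under 1%. Leaving half free would require a constant near 110 μM, roughly ten thousand times weaker, despite nickel and magnesium being present to support binding. Alternatively, I would need only half the intended duplex in each replicate, whereas ordinary concentration or annealing errors are nearer 10–20%. Both peaks also broaden, as I would expect if both belong to the larger complex. Free protein in slow exchange should retain approximately its original width.

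Could some chains drop out of the final count through aggregation? That is possible at this concentration, but losing whole complexes would reduce both peaks together and would not create an even split.

I would therefore conclude that the four subunits are no longer equivalent on DNA and most likely form two pairs, with any exchange between them slow relative to their frequency separation. One pair's tryptophans retain an environment much like that in DNA-free, nickel-bound NikR, while the other pair's environment changes. The spectrum does not identify which chains pair up, or imply that only two contact DNA.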